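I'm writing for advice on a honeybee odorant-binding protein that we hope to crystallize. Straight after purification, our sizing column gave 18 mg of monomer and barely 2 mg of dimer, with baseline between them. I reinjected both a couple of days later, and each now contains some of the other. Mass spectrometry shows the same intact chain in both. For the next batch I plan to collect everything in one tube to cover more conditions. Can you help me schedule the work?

Please use two tubes. Your forms exchange slowly enough to enter drops as different samples, and it may be that only one crystallizes, and loses that ability as it sits. This is not well established across proteins, so compare them directly. You may also have far more dimer available than you think, since it can outgrow the monomer during cold storage.

On Monday, set aside about 8 mg before the sizing column, at 4 °C and 5 mg/mL or more if soluble. Separate the rest, skip the fractions between peaks, and set drops at once.

From Tuesday to Thursday, run a fixed volume of the stored sample daily and track dimer/(monomer + dimer) by area. Cut this short if total area shrinks or a void peak develops. Compare reducing and nonreducing gels for degradation or disulfide-linked chains.

On Thursday, or whenever the ratio settles, prepare plates first and then fractionate the stored sample. Concentrate and dispense immediately, matching screens, temperature and mg/mL between forms.

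Freeze surplus in small aliquots straight after each separation, and confirm a thawed aliquot's profile before using them for optimization.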